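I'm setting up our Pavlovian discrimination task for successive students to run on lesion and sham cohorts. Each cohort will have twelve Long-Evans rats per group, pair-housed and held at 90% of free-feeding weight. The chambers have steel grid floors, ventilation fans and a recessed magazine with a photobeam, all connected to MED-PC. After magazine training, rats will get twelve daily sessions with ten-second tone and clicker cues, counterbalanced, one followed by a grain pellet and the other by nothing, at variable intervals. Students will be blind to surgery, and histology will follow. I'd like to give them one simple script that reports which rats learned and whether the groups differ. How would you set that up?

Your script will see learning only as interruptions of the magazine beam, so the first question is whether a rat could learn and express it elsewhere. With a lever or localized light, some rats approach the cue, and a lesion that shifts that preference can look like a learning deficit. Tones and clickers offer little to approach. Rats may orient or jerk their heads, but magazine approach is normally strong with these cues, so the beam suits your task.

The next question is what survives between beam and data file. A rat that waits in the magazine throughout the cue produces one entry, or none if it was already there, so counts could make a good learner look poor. But does any other single number catch every learner? Total time suits the rat that waits, yet could barely register one that darts in repeatedly. Both could miss a rat that visits once during either cue but arrives much sooner for the rewarded one. Your pellet does not depend on the response, so all these styles pay equally well. With twelve rats per group, their mix could shift between cohorts by chance, and a lesion that changes activity could shift it systematically. One measure might then produce false nonlearners or an apparent deficit, and turning it into a ratio would not recover what it never recorded.

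Keep the task, but have the script score entries, time and reversed latency (ten seconds minus time to first entry) for each trial, before any pellet. Standardize each within each rat across all cues and sessions, then take that rat's first principal component, signed so that higher means more approach. Analyse this by group, cue and session, and report the three raw measures beside it. Judge each rat's learning from all these curves, calling it a nonlearner only if none separates the cues, and keep it in the comparison regardless. A group difference confined to a raw measure suggests altered style, while one that persists in the combined score better supports a deficit.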